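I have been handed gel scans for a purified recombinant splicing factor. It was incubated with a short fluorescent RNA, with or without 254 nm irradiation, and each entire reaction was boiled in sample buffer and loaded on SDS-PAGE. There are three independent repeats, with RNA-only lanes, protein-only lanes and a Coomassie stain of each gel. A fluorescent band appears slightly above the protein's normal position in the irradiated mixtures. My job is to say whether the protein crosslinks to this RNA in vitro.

A hasty answer could mistake uneven loading or the protein's own fluorescence for a crosslinked product, so I will check the control lanes before quoting a number.

Do I also need to distrust the unirradiated lane? I would if these were Trizol interphases. There, crosslinked complexes bring extra free protein with them, and a separately extracted control understates the background. I would then want labeled cells mixed before extraction and an RNase-dependent shift. But each of these reactions went onto the gel in its entirety. There was no recovery step for UV to bias, so the usual comparison between lanes holds.

I will work through it in this order.

1. I will confirm that the scans are unsaturated and that the lanes being compared were imaged with the same settings.

2. I will use the Coomassie stain to check that paired lanes contain similar amounts of protein.

3. I will look at the same height in the RNA-only and protein-only lanes. Neither should show a comparable fluorescent band.

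4. I will check that the product runs roughly where the protein plus one RNA should, allowing for the irregular migration of such adducts.

5. I will measure the band with identical boxes, subtract local background, and divide by the lane's total RNA fluorescence, provided the free RNA stayed on the gel. Otherwise, I will compare band intensities directly at equal input.

6. I will subtract the unirradiated value within each repeat and report all three differences with their mean and spread.

If the band consistently requires protein, RNA and UV, I will write that the factor crosslinks to this RNA in vitro. Affinity and sequence preference would need titration and competition experiments, but the present question can be answered from these scans.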